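Sixteen clusters of simulated probe molecules mark a promising drug pocket in soluble proteins. In membrane receptors, many real regulatory pockets fall short of that number, probably because other sites compete for the probes.

Similarly, immunologists identify Thetis cells in mouse lymph nodes by the protein RORγt. One subset makes so little that about half its members go uncounted in young mice. Both rules demand something that one kind of true case often lacks.

**Exercise**

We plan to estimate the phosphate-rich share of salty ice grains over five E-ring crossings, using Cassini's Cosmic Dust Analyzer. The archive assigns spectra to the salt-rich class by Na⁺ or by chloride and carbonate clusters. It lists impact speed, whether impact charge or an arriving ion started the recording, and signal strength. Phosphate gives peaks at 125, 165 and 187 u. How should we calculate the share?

**Solution**

Admission to the class precedes counting, so any subtype lacking the admission features will look too rare. Na⁺ is our equivalent of the probe score or cell marker, and recordings that it triggers omit it. Chloride and carbonate grains get in on their clusters. Phosphate grains apparently do not, probably making their share nearly threefold too low.

Tabulate subtype against trigger mode and find f, the impact-triggered share of the class. If all k phosphate spectra are impact-triggered, the chance probability is f^k. If that is small, keep only the N impact-triggered salt-rich spectra and report k/N with an exact binomial interval. State the assumption that subtypes trigger on impact equally readily, and give the unrestricted fraction as a low estimate.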